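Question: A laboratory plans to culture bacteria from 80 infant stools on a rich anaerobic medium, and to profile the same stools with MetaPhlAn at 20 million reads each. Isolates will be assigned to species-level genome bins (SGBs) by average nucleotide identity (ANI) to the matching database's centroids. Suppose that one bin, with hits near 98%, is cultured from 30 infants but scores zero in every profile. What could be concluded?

Model answer: The claim that something is present in one dataset and absent from another assumes that both would call it the same thing. Here the names are reached independently, from different evidence. In any such comparison, a zero can mean either that the object went undetected or that it was counted under another heading.

The isolates are named by overall genome resemblance and the stool reads by marker genes. It is tempting to infer a rare organism that thrives on the medium, but it could be plentiful and sitting in another row of the table. Nothing about its abundance follows yet.

MetaPhlAn can assign all the members of an ANI-defined bin to a different SGB, and neither 98% identity nor a matching database rules that out. The laboratory should simulate reads from each of these genomes, at about tenfold coverage and the stools' read length, and profile them with unchanged software, database and settings.

If they consistently return another SGB, the bin should take that label and the abundances should be read again. If they return nothing, abundance is unknown rather than zero. Only if they return the original label do the zeros support an organism below the detection limit in stool.

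Because a mislabelled bin can also pick up plausible nonzero values, the test should cover genomes from every other bin before the datasets are joined. Isolates that failed the ANI cutoff should go through it too, and take the profiler's label where it gives one.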